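**Background.** A marker that fades with damage hides the most damaged objects.

Microglia, immune cells of the brain, are commonly selected by the surface protein CD11b. After developmental loss of the actin regulator Arp2/3, some display much less of it, for unknown reasons, and standard selection risks excluding them.

Cultured cells killed by a fluorescent reporter virus stop glowing, though some stay attached and can be found by their clustered nuclei. A fluorescence count omits these advanced infections. The mechanisms may differ, but both counts confuse unmarked with absent.

**Exercise.**

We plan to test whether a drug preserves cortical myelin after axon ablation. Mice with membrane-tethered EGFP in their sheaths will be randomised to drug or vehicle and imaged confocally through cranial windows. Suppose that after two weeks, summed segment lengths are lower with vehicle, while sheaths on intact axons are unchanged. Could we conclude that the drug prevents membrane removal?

**Solution.** EGFP stands in for CD11b or the viral reporter, and thinned membrane for the overlooked cells. A drug that merely kept membrane brighter could give this result. Intact sheaths offer no reassurance, because only affected ones dim. The lengths are therefore likely lower bounds, and removal is unproven.

Axonless sheaths can consist of bright pieces with faint bridges, detectable by two-photon imaging but liable to be missed by confocal. Subtracting those apparent gaps probably overstates loss. Measure both groups by two-photon excitation at 920 nm, with settings piloted on degenerating sheaths. Include the bridges, and score as lost only shortened ends and signal-free gaps longer than about 1.5 µm.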